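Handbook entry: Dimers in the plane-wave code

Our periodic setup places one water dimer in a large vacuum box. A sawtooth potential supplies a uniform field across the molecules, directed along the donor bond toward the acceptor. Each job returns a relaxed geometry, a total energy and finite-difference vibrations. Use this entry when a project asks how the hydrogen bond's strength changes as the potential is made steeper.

Report strength as the binding energy against monomers computed in the same field. The contact length can plateau while binding grows, and its force constant describes only the curvature of the well.

1. Relax the same dimer conformer at every field, well away from the sawtooth's reversal, so that it feels a uniform field.

2. Relax each monomer with its dipole aligned, using the same box, cutoff and field. This matters most, because zero-field references would count each molecule's own stabilization as bonding.

3. Calculate D(F) = E_donor(F) + E_acceptor(F) − E_dimer(F). Larger values mean stronger binding. State that D includes the cost of deforming and reorienting the monomers.

4. Find the donor O–H stretch from its displacements and calculate ν(F) − ν(0). Do this for the monomer too, since free molecules also shift.

5. Plot the shift against D to see where they agree. Expect qualitative agreement above about 0.5 V/Å. Near that field, a red shift can accompany slightly weaker binding, so follow the energy.

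6. Add points around the onset, because that threshold rests on sparse evidence.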